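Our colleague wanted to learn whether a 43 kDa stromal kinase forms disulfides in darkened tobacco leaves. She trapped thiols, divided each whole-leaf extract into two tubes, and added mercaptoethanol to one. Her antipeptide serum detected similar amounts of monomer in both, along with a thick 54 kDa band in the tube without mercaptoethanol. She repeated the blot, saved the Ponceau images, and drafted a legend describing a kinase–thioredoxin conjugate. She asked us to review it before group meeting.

The legend goes beyond the data. That thick band lies where the large subunit of Rubisco runs, and leaving out reductant can make this very abundant protein show up nonspecifically. Such background would vanish with mercaptoethanol, recur on repetition and survive thiol trapping, just as her band does. The undiminished monomer adds to the doubt, though unequal detection of different forms keeps it from being decisive.

She should begin by laying the antibody image over her saved Ponceau image. If the band follows the contours of Rubisco, background becomes the working interpretation. The most informative new sample is unreduced extract from a kinase knockout, in which a surviving band cannot be the kinase. Failing that, she can remove Rubisco from the extract, or test preimmune serum, an irrelevant antibody and the secondary alone, always on unreduced material. Support for the effect is narrow and its mechanism unknown, so her own reagents need testing.

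For now, the legend should read: "The 54 kDa signal in unreduced samples may reflect nonspecific detection of Rubisco and was not assigned to the kinase." Kinase disulfides remain possible.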